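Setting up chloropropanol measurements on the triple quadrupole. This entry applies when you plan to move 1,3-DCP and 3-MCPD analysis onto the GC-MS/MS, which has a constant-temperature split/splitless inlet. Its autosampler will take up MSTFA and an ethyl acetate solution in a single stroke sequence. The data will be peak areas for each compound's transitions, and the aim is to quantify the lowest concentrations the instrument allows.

Start with the inlet near 100 °C, and compare it with hotter settings before fixing the method. In sandwich silylation, these analytes respond more strongly there than at the conventional 200–250 °C. A more selective detector cannot recover signal lost at injection. Results differ between laboratories, so make the comparison on this instrument.

1. Program the syringe to draw 1 µL of MSTFA, 0.2 µL of air and 1 µL of standard, with 60 seconds splitless. Keep these fixed so that only temperature changes.

2. Inject three replicates each at 100, 150 and 250 °C. Replicates show whether a gain is repeatable. Omit lower temperatures, which give weaker and more variable peaks.

3. Heat 20 µL of standard and 20 µL of MSTFA at 70 °C for 60 minutes in a sealed, unpierced vial. This provides a reference that has already reacted.

4. Inject 2 µL of the reference alone at each temperature. It carries the same amount of analyte as the sandwich and shows how the inlet treats finished derivatives.

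5. Tabulate raw areas. Do not use ratios to labeled standards, because both signals fall together and the loss disappears from view.

6. Divide each sandwich area by the best reference area for that analyte. This apparent yield covers both reaction and transfer. Expect less than half even at 100 °C.

7. Plan to add a labeled analogue of each analyte to real samples before extraction, so that proportional losses cancel in quantitation.

8. Choose the temperature by the strongest repeatable response of the weaker analyte. If cooling improves only the sandwich, save its best setting. If cooling improves both preparations, save the cooler setting and review the liner and injection volume, since finished derivative is also being lost. If the hot inlet equals or beats the others, save that setting.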